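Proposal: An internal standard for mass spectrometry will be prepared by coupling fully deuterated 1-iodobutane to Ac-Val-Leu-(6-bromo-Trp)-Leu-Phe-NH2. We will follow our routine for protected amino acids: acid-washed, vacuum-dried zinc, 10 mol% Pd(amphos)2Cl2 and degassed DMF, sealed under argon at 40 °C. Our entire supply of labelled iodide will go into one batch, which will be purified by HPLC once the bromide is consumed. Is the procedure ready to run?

Review: The recipe is being transferred to a much larger and more hydrophobic substrate, with the medium carried over unexamined. A procedure silently depends on its starting material being dissolved. When that stops being true, the desired reaction slows, and competing routes can take a greater share.

Here four nonpolar residues surround the bromotryptophan, and DMF may leave much of the peptide suspended. Couplings of that kind tend to give low conversion and extensive replacement of bromine by hydrogen, probably as a consequence of the poor solubility. Waiting for the bromide to disappear offers no protection, since debromination consumes it too. The authors could spend all their label and recover mostly peptide without a butyl group.

I would not approve the batch yet. The coupling tolerates DMSO, and the best results for such peptides come from DMF containing 25–40% DMSO by volume, which does better than neat DMSO. That range is thinly tested, so rehearse on a small scale with ordinary iodobutane. Begin with anhydrous 3:2 DMF/DMSO, confirm dissolution at the planned concentration, and allow 24–48 hours at 40 °C. Measure product, bromide and debrominated peptide individually at 220 nm. Commit the labelled iodide when product reaches about 80% and debromination stays below 10%.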